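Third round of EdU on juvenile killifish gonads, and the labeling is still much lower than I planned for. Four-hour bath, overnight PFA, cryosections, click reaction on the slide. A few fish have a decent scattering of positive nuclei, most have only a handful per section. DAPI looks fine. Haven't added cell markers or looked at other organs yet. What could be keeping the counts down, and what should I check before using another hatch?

My first suspect is that too little EdU is getting in from the bath. Uptake is less dependable in juveniles than in small larvae, which would fit the variation between fish. The other candidates are a weak click reaction and gonads that really have few cells in S phase.

You can separate these with the material you have. Stain sections containing intestine from both good and poor fish, alongside the gonads, using fresh reagents. Cells at the bases of the intestinal folds should be brightly labeled after four hours. If gut and gonad are weak in the same fish, suspect delivery. If the gut is bright throughout, systemic delivery is more plausible, but check kidney marrow too, since the gut can take up swallowed EdU directly. If fresh reagents rescue the signal, it was detection.

For that run, make the ascorbate or buffer additive fresh, permeabilize for 20 minutes in 0.5% Triton X-100, and apply the cocktail within 15 minutes of mixing, for 30 minutes. Overnight PFA is normally fine.

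On adjacent sections, stain for Vasa with PCNA (after citrate retrieval) or phospho-histone H3. Abundant proliferation with little EdU means you are underlabeling, and if only the germ cells are negative, they may incorporate it poorly. If these markers are sparse too, the counts are probably real. Sort the fish by sex and size, because an ovary filling with meiotic oocytes will label far less than a testis full of spermatogonial cysts. Score positives as a fraction of each cell type, since counts per section depend heavily on where you cut.

If delivery is the problem, pilot three or four fish per condition before committing a hatch. Compare your current bath with about 400 to 500 µM for four hours and overnight, at rearing temperature. If they are large enough, intraperitoneal injection at roughly 50 µg per gram is more consistent. Should labeling stay patchy, use phospho-histone H3 as your readout.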